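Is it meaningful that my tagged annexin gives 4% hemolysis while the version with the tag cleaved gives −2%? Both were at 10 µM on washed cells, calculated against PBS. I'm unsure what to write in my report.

Possibly, but those numbers alone can't tell you, because PBS may be the wrong zero. Washed cells can lyse in protein-free buffer, and added protein can protect them. Your −2% could be scatter, but if it reflects protection, both values may understate lysis. The 4% is only convincing if it repeats.

Rerun with BSA at matching molarity in the same buffer, and calculate 100 × (sample − BSA) / (full lysis − BSA). If the difference persists, suspect the preparation first, since cleavage and repurification can remove detergent or change the buffer. Exchange both proteins into the same buffer and run triplicates at 2.5, 5 and 10 µM, with BSA at each dose, plus buffer and cell-free protein controls. Match calcium too, because annexins need it to bind membranes, and use HEPES-buffered saline if adding it, to avoid precipitation.

For now, I'd write: "At 10 µM, tagged and cleaved annexin gave 4% and −2% hemolysis relative to PBS. Without an inert protein control, these data neither exclude weak activity nor establish an effect of the tag."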